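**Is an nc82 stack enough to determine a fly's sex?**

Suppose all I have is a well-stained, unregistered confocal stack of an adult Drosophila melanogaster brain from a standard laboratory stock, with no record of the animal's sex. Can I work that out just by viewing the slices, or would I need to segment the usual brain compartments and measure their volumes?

**Best answer**

An nc82 image shows the neuropil that development has built, and male development builds visibly more in certain places. Those places do not match the traditional compartments, so segmenting the usual list misses the strongest evidence.

Viewing the slices is enough. Go first to the ring enclosing the mushroom body peduncle, the arch running above the central complex, and the junction where they meet laterally. Each has a statistically stronger male enlargement than the well-known DA1 glomerulus. Include the pars intercerebralis at the top of the midline, and let DA1 corroborate your call. Informed observers achieve essentially perfect accuracy on such brains.

This reads sexual differentiation, so females with altered transformer or fruitless can look male and need genotyping or genetic markers. Your standard stock raises no such difficulty.

Learn the appearance from labelled brains at equivalent depths, then confirm your own skill on about 20 coded, identically prepared brains per sex from externally sexed flies. When you can call all or nearly all correctly, assign your unknown from those four regions.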